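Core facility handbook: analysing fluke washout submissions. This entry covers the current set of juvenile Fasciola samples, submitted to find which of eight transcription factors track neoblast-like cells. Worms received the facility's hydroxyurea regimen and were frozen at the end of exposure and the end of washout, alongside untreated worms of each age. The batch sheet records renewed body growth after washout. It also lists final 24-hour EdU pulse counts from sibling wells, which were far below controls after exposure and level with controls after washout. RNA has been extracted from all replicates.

Use the standard fall-and-rebound criterion for these samples. That criterion fails when proliferation does not restart, as can happen three days after a week of 25 mM hydroxyurea. Worms then grow despite having few labelled nuclei, and true neoblast transcripts are expected to stay low. In this batch, pulse labelling fell and returned to control levels, so the arrest was reversible and no further dose pilot is needed.

1. Reverse-transcribe equal amounts of RNA from all four groups together. Processing them together keeps technical differences from resembling a treatment effect.
2. Measure the eight candidates, nanos, argonaute and stable reference genes. The two markers show how a neoblast transcript behaves in these particular samples.
3. Subtract the mean reference Ct from each target Ct to obtain ΔCt. This corrects for differences in input.
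4. At each time point, subtract the mean untreated ΔCt from the treated ΔCt to obtain ΔΔCt. Calculate relative expression as 2^(−ΔΔCt), provided amplification efficiencies are close to 100%. Using controls of the same age removes changes due to normal development.
5. Advance candidates that fall with the markers during exposure and rise with them after washout, consistently across biological replicates. Judge the size of each change against the markers, because mRNA need not change in proportion to EdU counts.
6. Give low priority to candidates that never fall or that remain low after the markers return. The dividing cells are active again, so a transcript that tracks them should have recovered.
7. Check the advancing genes in worms cultured for seven days without serum. This reduces proliferation without the drug and helps to exclude a simple stress response.
8. Confirm them by in situ co-localisation with a neoblast marker, since whole-worm RNA cannot identify the expressing cells.

Report both expression ratios for each gene, and attach the batch sheet's pulse counts as the evidence of recovery.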